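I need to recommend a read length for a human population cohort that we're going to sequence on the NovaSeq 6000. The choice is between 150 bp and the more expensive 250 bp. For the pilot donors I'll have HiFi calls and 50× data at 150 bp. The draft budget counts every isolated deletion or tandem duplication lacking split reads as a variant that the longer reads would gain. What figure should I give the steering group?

The budget assumes that every miss comes from reads too short to tell the alleles apart. Yet uninformative junctions explain only about one in six unsupported duplications, though they explain many deletions. Most unsupported duplications are already distinguishable and lack correct reads across the junction, so I can't simply book them as gains.

I'll sample a few dozen misses of each type, add supported variants for comparison, and build HiFi consensus alleles confirmed by spanning reads. For each, I'll slide a 150 bp window across the breakpoints and calculate how often it scores higher against a reference carrying the variant than against the plain reference. I'll repeat that at 250 bp. I'll also map the pilot reads to the alleles and count exact matches across the breakpoints.

Variants rising from below 0.3 to at least 0.5 make the case for longer reads, although distinctiveness doesn't guarantee a call. Those already high with few clean reads need an allele recheck and read inspection. Those high on both need a threshold review.

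I'll give the steering group the first category's share as the candidate gain, separately for deletions and duplications.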